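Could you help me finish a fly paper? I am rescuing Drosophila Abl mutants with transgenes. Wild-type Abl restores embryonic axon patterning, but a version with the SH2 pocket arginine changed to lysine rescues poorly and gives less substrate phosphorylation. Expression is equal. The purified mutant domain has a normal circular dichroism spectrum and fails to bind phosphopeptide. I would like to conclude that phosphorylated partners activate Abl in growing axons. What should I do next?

First find out whether your substitution also affects the face of the SH2 domain that docks on the kinase. That contact promotes Abl activity, and a local disturbance could spoil rescue without changing circular dichroism.

1. Model fly Abl on an active mammalian structure and list the contact residues. Avoid the autoinhibited structure, which uses a different contact.
2. Purify ¹⁵N-labelled wild-type and mutant fly SH2 domains. Use ¹³C/¹⁵N protein if you need backbone assignments.
3. Take ¹H-¹⁵N HSQC spectra with no peptide, keeping buffer, temperature and concentration identical.
4. Score each residue as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Colour the model wherever peaks vanish or exceed the background by roughly two standard deviations.

Colour restricted to the pocket supports your interpretation. If it spreads to the docking face, say that rescue requires an intact pocket that appears coupled to the interface, and look for a cleaner substitution before making more flies. The evidence for this effect comes from one substitution in Fes, so your spectra may well clear the lysine mutant.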